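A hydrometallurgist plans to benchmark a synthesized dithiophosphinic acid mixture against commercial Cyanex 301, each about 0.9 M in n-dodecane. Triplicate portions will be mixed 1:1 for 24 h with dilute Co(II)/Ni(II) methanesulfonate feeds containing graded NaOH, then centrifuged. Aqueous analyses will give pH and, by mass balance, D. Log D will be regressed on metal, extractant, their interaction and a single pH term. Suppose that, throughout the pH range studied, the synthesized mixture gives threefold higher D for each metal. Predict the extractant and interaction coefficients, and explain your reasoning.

With Cyanex 301 as the reference, the extractant coefficient should be about +0.48 and the interaction about zero.

Tripling D adds log₁₀3, or 0.48, to log D at any given pH. Both metals gain equally, so no interaction is needed and the Co/Ni separation factor is unchanged.

A single pH term could mislead if the extractants had different slopes, but a constant threefold ratio means their curves are parallel for each metal. Both divalent ions should also release about two protons on extraction, giving similar slopes. With comparable pH coverage, any modest difference between the metals' slopes affects both extractants alike and leaves these predictions intact.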